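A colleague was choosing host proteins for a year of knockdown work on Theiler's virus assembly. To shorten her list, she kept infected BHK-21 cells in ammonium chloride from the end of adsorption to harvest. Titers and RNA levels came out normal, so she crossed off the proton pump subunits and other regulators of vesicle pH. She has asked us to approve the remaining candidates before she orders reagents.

Those candidates should stay for now. Uninterrupted exposure can give normal yields while an identical dose introduced during the exponential phase strongly suppresses RNA, capsids and infectivity. This behavior is thinly documented, but checking costs little compared with a misdirected year.

Before ordering, she should stagger the first dose across separate cultures, closely covering the period before, during and after the rise in a synchronized infection. She should compare each with a mock-treated partner at one common harvest. Any sensitive interval keeps the candidates listed. Removing them requires no effect at any time, with vesicles demonstrably neutralized.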